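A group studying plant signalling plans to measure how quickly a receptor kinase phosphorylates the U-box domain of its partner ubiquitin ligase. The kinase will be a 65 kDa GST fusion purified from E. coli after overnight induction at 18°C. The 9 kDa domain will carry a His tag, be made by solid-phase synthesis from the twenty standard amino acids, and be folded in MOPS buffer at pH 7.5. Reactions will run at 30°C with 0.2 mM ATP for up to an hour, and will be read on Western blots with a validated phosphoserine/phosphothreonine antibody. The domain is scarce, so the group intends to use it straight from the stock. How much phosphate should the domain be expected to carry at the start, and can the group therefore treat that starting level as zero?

Solid-phase synthesis from the twenty standard amino acids introduces no phosphate, and the domain never passes through a cell. Its expected starting content is therefore zero, unless something phosphorylates it before the reaction or mimics phosphorylation on the blot.

Folding cannot do so, because MOPS is a sulfonate buffer and no phosphoryl donor or kinase is present. The His tag adds no phosphoserine or phosphothreonine. Synthesis can leave deletion products, oxidised residues or residual protecting groups, but these are not phosphates, and a validated antibody gives little reason to expect recognition of the unmodified domain.

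The kinase has a different history. Active receptor kinases often autophosphorylate during overnight expression in E. coli, so this one may react with the antibody before any ATP is added. That could influence its activity, but the phosphate belongs to a 65 kDa protein that runs far from the 9 kDa domain. Free GST, at about 26 kDa, is also well separated. A phosphorylated kinase fragment would have to be abundant and nearly the same size as the domain to interfere, and nothing stated suggests one.

Nucleotide carried over with the kinase is similarly unpersuasive. Purification removes nearly all of it, and it cannot reach the domain stock before the two are mixed. Nor will 0.2 mM ATP appreciably phosphorylate serine or threonine without an enzyme in an hour at 30°C, and anything added during that incubation would not be starting phosphate in any case.

Phosphatase pretreatment would consequently have nothing to remove, while costing scarce material and risking carryover that erases the product being measured.

The domain should be expected to carry no phosphate at the start, a conclusion that is close to certain because it follows from how the material is made. The group can treat the starting level as zero and use the domain straight from the stock.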